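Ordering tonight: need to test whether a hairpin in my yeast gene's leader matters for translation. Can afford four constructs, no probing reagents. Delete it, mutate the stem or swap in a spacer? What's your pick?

Mutate the stem, and include the compensatory rescue. I'd order the wild type, a mutant in the 5′ arm, a mutant in the 3′ arm, and the double that combines them and restores pairing. If both singles shift translation and the double brings it back, you have good evidence for the structure without probing. A deletion changes length and sequence together, and a spacer can have effects of its own.

Swap bases across the stem at about three to five central pairs, favouring G-C pairs, so that each single is mismatched and the double has roughly the original stability. A long stem may need more. Leave the loop, the transcription start region and the last 10 nt or so before the AUG alone.

Before ordering, run all four through RNAfold using the whole leader plus about 50 nt of coding sequence. Check that the singles really open, remembering G-U pairs, and that the double recovers the original fold. Make sure you haven't created or removed an upstream AUG, a near-cognate start in good context, or an upstream ORF's stop codon.

Put them in front of luciferase or your tagged gene with the same promoter, ideally integrated at one locus, although a CEN plasmid will do. Measure protein and mRNA from the same mid-log cultures, using at least three independent transformants each, and compare protein per mRNA. Include any condition that normally regulates the gene.

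If only one arm matters and the double doesn't rescue, suspect a sequence element. If nothing changes, the pairing probably matters little under those conditions. Deletion is the better choice when you only want to know whether the region does anything, so if you already have the wild-type construct, spend the spare slot on that.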